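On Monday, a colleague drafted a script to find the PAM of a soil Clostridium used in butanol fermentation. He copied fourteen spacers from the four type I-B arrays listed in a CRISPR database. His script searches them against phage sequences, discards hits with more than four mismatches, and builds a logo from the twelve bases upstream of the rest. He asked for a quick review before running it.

Independent spacers rarely begin or end alike, so a shared edge usually belongs to the repeat. Databases can misplace that edge in short arrays, and this script never checks. Seven leftover bases would add about five mismatches, rejecting real targets. At the 5′ end, they would also keep the PAM out of any upstream window.

He should first orient the distinct spacers of each repeat family and compare them from both ends. Any block of several nearly identical terminal columns goes back into the repeat. If the ends vary and the repeats are complete, he can proceed unchanged.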